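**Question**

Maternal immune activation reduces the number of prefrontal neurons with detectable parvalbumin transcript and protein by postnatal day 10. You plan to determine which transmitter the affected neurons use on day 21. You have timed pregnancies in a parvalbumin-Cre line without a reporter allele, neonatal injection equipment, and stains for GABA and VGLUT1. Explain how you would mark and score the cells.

**Model answer**

The cells must be followed through a change that abolishes their defining feature. Because a marker needs continued expression, its disappearance can make surviving cells seem lost. Dormant tumour clones in fly larvae illustrate this: their fluorescence fades, possibly as transcription declines, although a separate stem cell stain shows that they remain.

Requiring parvalbumin here would similarly exclude the neurons of interest. Transmitter switching would be underestimated, and might be mistaken for death.

A separate handle exists in these young mice. Neurons that recently lost parvalbumin can retain Cre, making a reporter allele potentially unnecessary. Since the mechanism and duration are unknown, I would establish access directly. On day 9, I would stain treated and control tissue for Cre with parvalbumin protein, and separately with its transcript. For each animal, I would divide Cre-positive, marker-negative cells by all Cre-positive cells.

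Given a higher fraction after treatment and stable totals, I would inject a fast, Cre-dependent herpes simplex reporter at that age, including Cre-negative pups to measure leak. On day 21, I would count all labelled neurons, and only then score parvalbumin, GABA and VGLUT1.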